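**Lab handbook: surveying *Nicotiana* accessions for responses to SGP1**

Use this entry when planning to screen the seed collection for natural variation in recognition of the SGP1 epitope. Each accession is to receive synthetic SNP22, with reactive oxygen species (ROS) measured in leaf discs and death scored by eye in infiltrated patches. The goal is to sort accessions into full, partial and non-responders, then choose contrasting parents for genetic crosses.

Establish a reagent that reports death before classifying any plant. In *N. benthamiana*, free SNP22 triggers ROS without obvious death, but kills as a His-tagged maltose-binding protein (His-MBP) fusion. A peptide-only survey could therefore call a fully responsive accession partial.

1. **Confirm the ROS epitope.** Use SNP22 on reference *N. benthamiana*. For an unmapped homolog, scan overlapping 30-mers for a shared core that survives trimming, remembering that short peptides can miss active segments.

2. **Check the dose.** Infiltrate 1, 10 and 50 µM peptide beside full-length protein and a solvent-matched inactive peptide on the same leaves. It is possible that death just takes more peptide.

3. **If the peptide does not kill, test identical residues as a His-MBP fusion.** This step matters most. Infiltrate 1 µM beside identically purified carrier, so that reactions to the preparation are not counted as recognition.

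4. **Check specificity.** Make alanine substitutions in both formats, then confirm them in full-length protein. Largely the same changes should remove both responses. Either I25A or W44A abolishes both in full-length SGP1, providing a negative control.

5. **Give every accession peptide, fusion, carrier and full-length protein.** The format difference has not been established in other plants, so it needs checking in each. Include the reference plant in every batch to show that the reagents work.

6. **Record format and readout with each score or minimum length.** A lethal fusion does not show that the segment kills without its carrier.

Keep peptides wherever they kill specifically. If neither format kills the reference plant, check the insert and try a longer segment before screening. Where only the fusion kills and the carrier is harmless, classify death by fusion and ROS by peptide, and choose parents that differ reproducibly in response to the same reagent.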